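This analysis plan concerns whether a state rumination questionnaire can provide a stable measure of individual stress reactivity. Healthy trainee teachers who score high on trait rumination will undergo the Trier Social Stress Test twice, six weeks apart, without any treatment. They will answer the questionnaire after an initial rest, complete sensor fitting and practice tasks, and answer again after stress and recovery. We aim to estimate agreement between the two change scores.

Each change score combines drift during preparation with the response to stress, so an early fall can mask a rise. On repetition, reliable increases over initial rest may nearly disappear, and roughly a third of participants may finish reliably lower, although heart rate and distress still increase.

We will therefore also measure rumination immediately before the stressor. Before estimating agreement or declaring the response absent or reversed, we will examine change from both baselines at each visit. These expectations may not transfer to untreated trainees, so we will pilot both visits.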